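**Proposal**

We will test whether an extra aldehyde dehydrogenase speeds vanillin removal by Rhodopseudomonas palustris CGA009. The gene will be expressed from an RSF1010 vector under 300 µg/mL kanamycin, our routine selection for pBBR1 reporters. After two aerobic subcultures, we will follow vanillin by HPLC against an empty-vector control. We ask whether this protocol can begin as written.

**Review**

The added gene is judged only after repeated growth, with no check that it is still there. Cells relieved of a cost tend to displace those bearing it. For instance, integrated copies of an HIV reporter dwindle in dividing T cells, probably because the cells expressing it lag behind. Here, plasmid-free bacteria could dominate by the assay, and a useful enzyme would be written off.

I would revise first. In this strain, kanamycin's success with mRFP on pBBR1 does not carry over to RSF1010, where the same reporter falls below one copy per chromosome. Weak killing is the probable reason. Your cargo may behave differently, so the risk needs checking.

Default to gentamicin at 300 µg/mL. Time wild-type arrest in your assay medium, then allow ten days for survivors on drug-free plates. After the second subculture, measure marker copies relative to dxs by qPCR in both the enzyme strain and the control. Proceed if both ratios are comfortably above one.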